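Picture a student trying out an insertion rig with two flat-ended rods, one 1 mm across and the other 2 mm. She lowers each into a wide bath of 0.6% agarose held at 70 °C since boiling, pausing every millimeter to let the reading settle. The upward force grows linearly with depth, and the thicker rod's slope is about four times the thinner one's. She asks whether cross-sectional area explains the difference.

Look at the temperature: this agarose is liquid. In a set gel, blunt tips can open conical cracks and compress material ahead, giving far steeper slopes than sharp tips cutting straight cracks. Shaft friction can add plenty too. Labs disagree on how consistently this happens, so there you would film the crack and measure withdrawal force yourself. But this liquid neither cracks nor grips a stationary rod. Go ahead with ordinary buoyancy: slope equals density times gravitational acceleration times area. Doubling the diameter quadruples the slope, so her explanation is right.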